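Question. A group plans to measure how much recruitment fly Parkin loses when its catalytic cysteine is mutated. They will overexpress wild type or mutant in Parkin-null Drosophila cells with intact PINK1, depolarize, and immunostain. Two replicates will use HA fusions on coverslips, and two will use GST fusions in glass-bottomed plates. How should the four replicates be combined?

Model answer. The replicates differ in what is attached to the protein, and averaging assumes that the attachments are interchangeable. Tags bring their own physical properties, so changing one can change which interactions occur. A peptide bearing FLAG, for example, can escape ring formation by the enzyme ProcM while its HA version is modified, possibly because of FLAG's charge.

The relevant property here is that GST dimerizes and HA does not. If dimerization supports the mutant's recruitment, pooling will understate the need for catalysis and present a systematic difference as noise.

In human Parkin, GST does let inactive C431A accumulate on depolarized mitochondria, bypassing the ubiquitination feedback that the HA version needs. The probable explanation is multivalent docking on phospho-ubiquitin, and such multivalency is also used to image transient E2 binding. For the fly protein, rescue is a suspicion to test. The group should keep the tags separate and run both genotypes with both tags in one plate format. They should complete three experiments, scoring over 100 cells per condition with vehicle controls. Greater mutant recruitment with GST would indicate rescue. The requirement for catalysis should be estimated from the HA pair.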